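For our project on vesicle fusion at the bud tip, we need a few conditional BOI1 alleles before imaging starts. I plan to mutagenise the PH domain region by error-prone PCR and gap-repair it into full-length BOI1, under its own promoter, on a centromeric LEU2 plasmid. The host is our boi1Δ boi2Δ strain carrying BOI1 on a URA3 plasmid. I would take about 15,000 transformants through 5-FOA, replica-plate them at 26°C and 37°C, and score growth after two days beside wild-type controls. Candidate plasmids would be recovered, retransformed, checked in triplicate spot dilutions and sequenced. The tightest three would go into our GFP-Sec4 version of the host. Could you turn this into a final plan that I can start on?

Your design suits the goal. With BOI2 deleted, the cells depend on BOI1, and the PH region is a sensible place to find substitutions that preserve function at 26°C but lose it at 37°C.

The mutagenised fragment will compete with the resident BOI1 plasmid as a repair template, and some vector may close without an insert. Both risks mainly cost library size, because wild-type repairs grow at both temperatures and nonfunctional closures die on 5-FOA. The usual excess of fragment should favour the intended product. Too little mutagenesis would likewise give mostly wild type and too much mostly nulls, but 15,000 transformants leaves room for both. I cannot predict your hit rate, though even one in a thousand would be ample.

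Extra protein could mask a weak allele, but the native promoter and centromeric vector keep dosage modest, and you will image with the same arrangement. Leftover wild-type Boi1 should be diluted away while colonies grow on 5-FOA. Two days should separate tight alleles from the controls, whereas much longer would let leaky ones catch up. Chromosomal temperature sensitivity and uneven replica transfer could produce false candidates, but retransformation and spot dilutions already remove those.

That deals with false candidates, but what could make the first screen discard a real one? A single warm plate assumes that a mutant always gets worse as the temperature rises, although heat changes the cell as well as the protein. You could not work out the exception here, which was observed experimentally in Boi1. Some PH-domain alleles fail at 35°C yet grow fairly well at 37°C. A heat-induced rise in PI(4,5)P2 may compensate for weakened lipid binding, but that is unproven, and evidence on how often it happens is thin. One extra replica would reveal such colonies.

Make the library and pass about 15,000 transformants through 5-FOA at 26°C, then replicate every plate to 26°C, 35°C and 37°C, checking the actual incubator temperatures. After two days, pick colonies that grow at 26°C and fail on either warm plate. Recover, retransform, spot at all three temperatures beside wild type, and sequence. Shuffle the tightest three into the GFP-Sec4 host and image each at the temperature where it grows worst.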